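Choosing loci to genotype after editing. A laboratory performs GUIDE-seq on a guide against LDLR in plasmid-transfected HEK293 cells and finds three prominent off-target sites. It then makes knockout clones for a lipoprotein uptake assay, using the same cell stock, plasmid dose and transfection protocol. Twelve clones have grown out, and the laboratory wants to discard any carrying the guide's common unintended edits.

Genotype the three sites in each clone, compare them with the parental line, and keep knockouts that are unchanged at all three. A cell-line list can mislead when it is carried over to another system, such as primary cells given RNP, where different sites may be favored and computational predictions must also be sequenced. Here, discovery and cloning share the same cells and delivery, so the prominent hits directly identify the likely common edits. Describe the chosen clones as unedited at the tested sites, since rare events elsewhere remain possible.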